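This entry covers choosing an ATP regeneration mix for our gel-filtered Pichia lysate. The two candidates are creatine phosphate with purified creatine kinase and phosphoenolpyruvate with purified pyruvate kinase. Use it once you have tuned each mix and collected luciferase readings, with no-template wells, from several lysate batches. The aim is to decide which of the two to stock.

1. Check whether either mix needs the lysate's glycolysis, which desalting probably impairs. Fructose-1,6-bisphosphate would warrant remaking lysate without filtration or dialysis, where limited evidence suggests it can yield about twice as much as creatine phosphate. Adding NAD and phosphate seems no substitute, and NAD can lower crude yields.
2. Keep the filtered lysate here, because both candidates bring their own kinase and regenerate ATP in one step.
3. Subtract the no-template readings to remove background, then compare within batches and stock the mix that consistently yields more.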